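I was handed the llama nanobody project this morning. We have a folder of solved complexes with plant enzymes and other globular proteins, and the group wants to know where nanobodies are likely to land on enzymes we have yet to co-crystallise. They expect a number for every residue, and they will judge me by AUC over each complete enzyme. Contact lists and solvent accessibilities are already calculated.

Most people would start by discarding the interior, since nanobodies cannot reach it, and adding accessibility later. But my score has to rank interior residues too. The strongest compositional contrast available is surface against core, and a surface-only reference would leave me the faint differences between one patch of surface and another. An exposure term would not win it all back, probably because a region's composition says something its geometry does not.

So I will call residues within 4 Å of a nanobody epitope and keep everything else as background. With pseudocounts and redundant sequences down-weighted, each amino acid gets log(epitope frequency/background frequency). I will sum these values around each residue on the nanobody-free assembly, weighting by 1 − 0.8d/k for Cα distance d up to radius k. I will start near 22 Å, then blend in exposure, tuning both within homology-split training folds.

I cannot assume that settings for conventional antibodies suit nanobodies, so I will check a filtered table on the same folds. I must also tell the group that my table partly measures surface character.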